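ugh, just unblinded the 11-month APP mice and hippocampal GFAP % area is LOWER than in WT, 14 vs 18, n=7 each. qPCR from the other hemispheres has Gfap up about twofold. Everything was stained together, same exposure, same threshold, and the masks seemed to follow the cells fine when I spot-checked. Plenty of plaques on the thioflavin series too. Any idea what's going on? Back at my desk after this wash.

My best bet is that percent area is missing a redistribution: GFAP piles up around plaques but can drop between them, and a bright pixel counts no more than a barely positive one. Total area more often rises in APP mice, though, so I'd check in this order:

1. Plot each mouse, since 14 versus 18 may be noise or one outlier.
2. Run Analyze Particles on your masks, starting at 1400 µm² and up, tuned blind to keep clusters and drop isolated cells. Report clustered and total area by subregion. Higher clustered area in APP suggests focal gliosis.
3. Measure background-subtracted mean intensity without thresholding, using unsaturated images. Higher values in APP would support redistribution.
4. Compare outlines and backgrounds. Extra white matter inflates WT area, while a small rolling-ball radius erases APP clusters. Match levels or enlarge the radius and rerun.
5. Check the image key against the plaque series, and compare fixation times, since overfixed tissue may need retrieval.

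If it's still unexplained, co-stain GFAP and amyloid to measure by distance from plaques, and blot any leftover tissue, since mRNA needn't track protein.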